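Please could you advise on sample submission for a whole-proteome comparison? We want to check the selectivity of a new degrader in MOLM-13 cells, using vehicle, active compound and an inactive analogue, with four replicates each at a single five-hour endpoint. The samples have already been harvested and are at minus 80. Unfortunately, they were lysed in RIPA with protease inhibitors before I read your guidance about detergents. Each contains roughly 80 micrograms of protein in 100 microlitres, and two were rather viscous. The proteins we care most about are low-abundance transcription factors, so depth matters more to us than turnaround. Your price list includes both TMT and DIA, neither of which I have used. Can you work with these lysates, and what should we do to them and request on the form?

Yes, these lysates should be fine. RIPA detergents can be removed by SP3 or S-Trap cleanup before digestion, which also removes the protease inhibitors, and 80 µg per sample is ample. For your priorities, I would request TMTpro with high-pH fractionation.

The viscosity is almost certainly genomic DNA. Thaw the samples on ice and sonicate all twelve identically, for example with ten cycles of 30 seconds on and 30 seconds off in a cooled bath sonicator, until they pipette freely. Do this before any spin, because pelleting unsheared chromatin can take your transcription factors with it. Benzonase with 2 mM magnesium chloride is an alternative, although EDTA and SDS reduce its activity.

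Then spin at 16,000 g for ten minutes at 4°C and repeat the protein measurement by BCA, since viscous samples give unreliable readings. Send 50 µg of each at equal concentration in low-bind tubes on dry ice, keeping the rest for westerns. If you cannot shear them, leave them frozen and request that step on the form.

Ask for "whole-proteome quantification, SP3 cleanup, trypsin/Lys-C digestion, twelve samples in one TMTpro set, and 24 high-pH fractions, with SPS-MS3 if available". A single set minimises missing values, fractionation typically gives around 8,000 proteins or more, and MS3 limits the ratio compression that understates degradation. Request all three pairwise comparisons with multiple-testing correction. Single-run DIA is usually cheaper and faster, and would be the better choice for a larger dose or time series.

Please also list the species, full buffer recipe, any added nuclease, treatment groups and replicate batches. Flag the two viscous samples and say whether any pellets were already discarded. Include accessions for the intended target and priority transcription factors, since any that are missed may need targeted PRM or a western.

Before submitting, blot a little lysate for your intended target to confirm that only the active compound depleted it.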